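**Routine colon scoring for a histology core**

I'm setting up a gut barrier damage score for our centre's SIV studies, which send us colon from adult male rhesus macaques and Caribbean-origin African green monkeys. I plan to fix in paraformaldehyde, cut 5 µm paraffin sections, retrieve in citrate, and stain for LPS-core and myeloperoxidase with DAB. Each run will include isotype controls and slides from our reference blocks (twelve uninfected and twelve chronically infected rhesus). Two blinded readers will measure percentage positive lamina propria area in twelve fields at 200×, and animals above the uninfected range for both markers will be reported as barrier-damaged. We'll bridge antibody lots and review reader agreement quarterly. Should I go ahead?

I'll start with whether the stains report what the score needs. LPS-core in the lamina propria indicates bacterial material that has crossed the epithelium, and myeloperoxidase largely reflects the neutrophil response. Luminal bacteria can be dragged across a section during cutting, but that would not recruit neutrophils, so requiring both markers offers reasonable protection. Endogenous peroxidase could develop DAB, although routine quenching handles this and the isotype slides would expose a failure.

Next I wonder whether the antibodies will work in both species. The LPS target is bacterial, so the host should matter little. Myeloperoxidase is well conserved among Old World monkeys, which makes failed recognition unlikely. Drift over time is covered by the reference slides, lot bridging and reader reviews.

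The threshold is harder to defend, because every reference animal is a rhesus. Baseline neutrophil numbers and bacterial leakage can vary with species, diet, microbiota and housing, and captive rhesus are prone to background colitis. If healthy green monkeys sit lower, a real increase could remain inside the rhesus range and be missed. If they sit higher, healthy animals could be labelled damaged. The first error would be especially easy to overlook, since green monkeys are natural SIV hosts that generally preserve their gut barrier, and a negative result is what everyone would expect. None of the planned controls would reveal that mismatch.

I would go ahead as planned for rhesus and make one change for the green monkeys: establish their own reference range from uninfected adult males of Caribbean origin, with comparable housing and tissue processing. Until then, I would report their percentage areas without a damage classification. I can't say how far the baselines differ, but I'm fairly confident that assuming they match risks misclassifying animals.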